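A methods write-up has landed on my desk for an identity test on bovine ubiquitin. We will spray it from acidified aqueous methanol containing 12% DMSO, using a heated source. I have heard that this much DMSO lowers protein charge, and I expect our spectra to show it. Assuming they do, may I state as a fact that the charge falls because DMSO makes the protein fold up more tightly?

No, that would claim too much. Compact proteins do take fewer charges, and moderate DMSO might compact this one. But DMSO might instead remove protons from highly charged ions or change desolvation. A lower charge alone cannot demonstrate folding.

I also need to establish the shift itself. It is known for acid-unfolded horse myoglobin and cytochrome c on a heated-source Q-TOF, where charge falls above about 3% DMSO and ends one to three lower near 15%. Ubiquitin is a different protein, and results are not uniform across labs.

So I will record wide spectra, with spare range toward high m/z, at zero DMSO, at 12%, and at zero again after flushing, leaving protein, acid and source settings alone. I will calculate Σ(zI)/ΣI from the intensity I at each charge z, and count a shift only if it exceeds the difference between the two zero runs. The test's windows will follow the 12% spectrum, since DMSO-free ones could miss the main peaks.

My write-up will report whatever shift I measure and, if it is downward, offer compaction only as one possible explanation.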